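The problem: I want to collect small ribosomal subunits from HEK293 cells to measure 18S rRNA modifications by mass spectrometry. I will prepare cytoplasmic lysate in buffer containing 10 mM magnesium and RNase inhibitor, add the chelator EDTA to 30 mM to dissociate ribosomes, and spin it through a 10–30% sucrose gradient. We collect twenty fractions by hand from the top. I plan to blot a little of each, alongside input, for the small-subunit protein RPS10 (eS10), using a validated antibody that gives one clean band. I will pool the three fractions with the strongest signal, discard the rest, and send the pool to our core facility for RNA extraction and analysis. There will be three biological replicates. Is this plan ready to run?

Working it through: You will be choosing fractions by a protein and then analysing an RNA, so everything depends on RPS10 staying with 18S rRNA after EDTA treatment. A clean band establishes the antibody's specificity, but says nothing about what the protein is attached to.

Could the two separate? With 30 mM EDTA against 10 mM magnesium, almost no free magnesium remains. That should split the ribosomes effectively, so incomplete dissociation is not my main worry. But magnesium also stabilises rRNA folding, and removing it loosens the subunits and can release some proteins. From my knowledge of ribosome structure, eS10 sits on the beak of the small subunit's head and joins late in assembly, which makes it a plausible candidate for loss. If much of it comes off, your strongest signals will lie near the top of the gradient while the 18S particles sediment further down. You would send soluble protein and small RNAs to the facility and discard the material you wanted.

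Against that, many ribosomal proteins remain bound in EDTA, and RPS10 may be among them. I cannot say that it will be released, but nothing in your plan tests its retention. The input lane would look normal either way, and all three replicates would share the error. A peak in the very first fractions would be suspicious, yet position is an imperfect guide because unfolded subunits sediment more slowly than native ones.

Degradation seems a smaller threat, given your RNase inhibitor, and EDTA should not remove covalent modifications. Overlap with large subunits could matter, since 28S rRNA would contribute its own modifications, but looking directly at the RNA would expose that as well.

I am therefore confident that the selection step should change before you run this. Keep all twenty fractions, extract RNA from a small aliquot of each, and examine it on a denaturing gel or capillary analyser. Pool the fractions richest in intact 18S with the least 28S, even if the RPS10 blot points elsewhere, and discard nothing until you have seen that profile.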